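A long-lived label can survive the thing it marks or drift away from it, so seeing the label does not prove that the thing is there.

Survival is illustrated by a fungal gene regulator fused to green fluorescent protein (GFP). The cell destroys the regulator, but the sturdy tag keeps shining. Nuclei look well stocked until a blot separates intact protein from leftover tag.

Drift is illustrated by plant roots making a red reporter meant for an internal compartment. Some escapes into surrounding cells, which then seem to express the gene too. Staining for the RNA offers an independent test of where expression stops.

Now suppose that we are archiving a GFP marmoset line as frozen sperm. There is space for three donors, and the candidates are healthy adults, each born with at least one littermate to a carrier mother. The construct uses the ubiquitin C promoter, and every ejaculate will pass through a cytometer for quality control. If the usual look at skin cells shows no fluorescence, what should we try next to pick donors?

The handy substitute, green signal in sperm, would again let a protein vouch for something else. Match the parts:

| Case | Seen | Inferred | Alternative |
|---|---|---|---|
| Fungus | Bright nuclei | Intact regulator | Leftover tag |
| Root | Dim neighbours | Active gene | Imported protein |
| Marmoset | Green sperm | Inherited gene | Protein possibly from a littermate's cells |

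Marmoset littermates trade blood stem cells before birth. Transfer of protein from the resulting immune cells to sperm is unproven, but trusting the glow risks an archive that cannot restore the line.

The point to learn is that a non-carrier with a transgenic littermate can have many fluorescent sperm and PCR-negative sperm DNA. How often is unknown. Dark skin cells don't exclude carriage either, because this construct is often silent there. Go next to PCR on sperm, and on fibroblasts depleted of blood cells by freezing, thawing and at least five more days in culture. Include a host gene and known positive and negative samples, and bank only from males positive in both.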